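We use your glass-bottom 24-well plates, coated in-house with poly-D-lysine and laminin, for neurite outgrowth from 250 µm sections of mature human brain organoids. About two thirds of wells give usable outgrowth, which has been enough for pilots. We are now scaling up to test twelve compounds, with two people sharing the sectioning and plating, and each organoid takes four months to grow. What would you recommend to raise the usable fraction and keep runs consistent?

We'd start with attachment, the likeliest source of losses. Keep organoids whole until plating day and plate sections after a fixed 1 to 3 hours of recovery, with agarose removed. Avoid stockpiling sections, as days of floating can stop them sticking to glass. The time limit is uncertain, so check any longer hold against same-day sections. Let them settle under a film of medium for 1 to 2 hours in a humidified incubator, top up gently, and leave undisturbed for 48 to 72 hours.

Standardise on 0.1 mg/ml poly-D-lysine, rinsed three times, then 10 to 20 µg/ml laminin from one lot, kept wet. If sections still lift, try a thin Matrigel overlay. If they attach without growing, select healthier, neuron-rich sections. Rings that have lost a necrotic centre are usable.

Before scaling up, have both people plate sections from the same organoids to reveal handling differences. Then qualify wells before dosing, randomise compounds across organoids and operators, and include vehicle controls on every plate. Until yield improves, plate 50% extra and stagger organoid batches.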